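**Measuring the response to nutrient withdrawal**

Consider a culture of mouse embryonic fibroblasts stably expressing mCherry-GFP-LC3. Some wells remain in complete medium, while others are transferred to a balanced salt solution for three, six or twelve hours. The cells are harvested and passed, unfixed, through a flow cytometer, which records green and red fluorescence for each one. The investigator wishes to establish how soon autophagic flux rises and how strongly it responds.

The customary analysis divides GFP by mCherry, but this assumes a constant reference that the cell may be destroying. GFP is quenched on reaching an acidic lysosome, and mCherry is subsequently degraded. At six hours their losses can be so similar that the ratio barely moves despite substantial flux.

Each channel should instead have its own external reference. Subject fibroblasts expressing mCherry-GFP without LC3 to every condition, because nonspecific shifts of several percent matter when the true loss is only about a fifth. For each channel and time, calculate:

F = starved median / same-plate fed median

R = F(LC3 line) / F(control line)

Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. Judge both against fed-well variation in at least three independent experiments. Two positive scores support complete flux, whereas formation alone suggests that degradation is lagging.

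Early mCherry loss is not seen consistently across laboratories. Verify it in the time course and test its sensitivity to bafilomycin A1. Where mCherry proves stable, per-cell ratios remain useful.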